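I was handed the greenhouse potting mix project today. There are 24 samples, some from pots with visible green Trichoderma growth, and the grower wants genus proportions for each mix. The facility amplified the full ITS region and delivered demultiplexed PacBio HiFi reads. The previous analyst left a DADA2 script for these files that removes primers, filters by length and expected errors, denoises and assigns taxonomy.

A hasty answer would see Trichoderma beside DADA2 and wrongly declare that the script will lose it. I should think through when that happens. In paired Illumina ITS2 data, some taxa lose quality partway through the read. Their tails then sink them at filtering or merging, even when they dominate the sample. There, trimming each read with a sliding window before filtering brings them back.

These files are HiFi reads. Each is a consensus of repeated passes around one molecule, so it has no tail of failing Illumina cycles, and there are no mates to merge. That route to losing a genus is absent. Cutting at a local dip would only turn complete ITS sequences into fragments.

I'll use the existing workflow. I will remove primers and orient the reads, filter on expected errors with length bounds broad enough for ITS, and learn errors with PacBioErrfun. Denoising, chimera removal and taxonomy follow. After my usual look at read retention, I'll send the grower the proportions, labeled as shares of reads.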